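A physiologist would assume that a healthy lymph vessel which keeps contracting normally under imposed flow is insensitive to flow. But in rat gut vessels, a pressure gradient that inhibits short segments rarely affects long ones, probably because their greater resistance leaves too little shear. Supplying arginine, the precursor of the relaxing signal, usually uncovers the response.

What I take from this reading is that a setting inherited from a responsive preparation can make a difference of degree look like a missing ability. Now for my own job.

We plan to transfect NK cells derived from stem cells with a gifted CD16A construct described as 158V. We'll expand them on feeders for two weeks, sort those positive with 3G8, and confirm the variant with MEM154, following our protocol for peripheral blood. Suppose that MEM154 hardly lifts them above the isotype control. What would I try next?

Blood NK cells are my short segments, for which the protocol is adequate. The engineered cells could be the long ones, and I might reject a perfectly good construct as F. I can only suspect this in our host. In NK-92 transfectants, however, V can give weak MEM154 staining alongside clear 3G8 staining, probably because the receptor is so much sparser than on primary cells.

I'm tempted to look for my own arginine, but withdrawing IL-2 overnight raises CD16 staining in NK-92 transfectants only modestly, and not dependably in every V line. Weak staining would leave the variant open, so my next move is sequence. I'll verify the construct and sequence cDNA from the sorted cells at residues 48 and 158. Untransfected cells will show what the native gene contributes, and a reaction lacking reverse transcriptase will expose DNA carryover. Meanwhile I'll write "residue 158 undetermined".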